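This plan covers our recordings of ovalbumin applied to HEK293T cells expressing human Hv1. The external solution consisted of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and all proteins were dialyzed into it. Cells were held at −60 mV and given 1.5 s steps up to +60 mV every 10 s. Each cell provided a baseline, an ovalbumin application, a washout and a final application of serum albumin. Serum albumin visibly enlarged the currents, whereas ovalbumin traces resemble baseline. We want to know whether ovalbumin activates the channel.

These currents arise when depolarization activates the Hv1 voltage sensor and protons leave the cell. A protein that favors the activated sensor makes the channel open at more negative voltages. That shift can be hidden when the bath contains EGTA or EDTA, because either chelator already moves activation by roughly −40 mV in HEK293T cells. Our external solution contained neither, and the proteins were dialyzed into the same solution. The response to serum albumin also shows that gating had room to move. We will therefore use the ordinary paired analysis.

1. We will exclude cells with unstable seals or drifting baselines, using the same criteria for every condition.

2. We will subtract leak, measure the current I at the end of each step, and determine the reversal potential, Vrev, for each condition.

3. We will convert current to conductance with G = I/(V − Vrev).

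4. We will fit G = Gmax/[1 + exp(−zF(V − V½)/RT)]. Here Gmax is maximal conductance, V½ is the half-activation voltage, z is effective gating charge, F is the Faraday constant, R is the gas constant and T is absolute temperature.

5. We will subtract each cell's baseline V½ from its value in ovalbumin and report the mean difference with a 95% confidence interval, treating cells as replicates. The fractional change in current at 0 mV will be a secondary outcome.

6. We will use washout to assess drift and reversibility, and analyze serum albumin identically as the positive control.

A reversible negative shift will count as activation. If the interval is narrow and centered near zero, we will conclude that ovalbumin does not appreciably activate Hv1 at the tested concentration in these cells. A wide interval will call for more recordings under the same conditions.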